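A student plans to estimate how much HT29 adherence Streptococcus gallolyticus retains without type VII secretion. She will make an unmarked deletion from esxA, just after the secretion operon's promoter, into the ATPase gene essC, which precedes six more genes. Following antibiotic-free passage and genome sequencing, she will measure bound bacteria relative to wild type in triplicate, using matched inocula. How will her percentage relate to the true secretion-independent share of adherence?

I first wonder whether the deletion could silence the six genes after essC. An unmarked deletion that spares the promoter introduces no cassette or terminator, although an out-of-frame junction could still reduce downstream expression. Would that change her number? She wants to remove secretion as a whole, and downstream genes in this operon most likely encode further machinery, substrates or their partners. With EssC gone, losing those should add little. To bias the estimate, one would have to contribute substantially to adherence independently of secretion and also lose expression. That seems unlikely, though polarity would matter if she were assigning the effect to esxA alone.

Next I ask what the readout responds to. Assuming she plates the bound bacteria, it counts viable units that survive washing, including any stuck to plastic. If there were no secretion-independent binding to HT29 cells, I would expect only that background. It should be small with confluent monolayers, and cell-free wells would indicate whether it approaches the mutant's signal. Altered chain length or growth could also shift colony counts, but I see no particular reason to expect a large change during a short assay with matched inocula. A look under the microscope and a count from cell-free medium would cover it.

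Could something else have changed in the mutant? Genome sequencing addresses secondary mutations, and antibiotic-free passage removes drug carryover. Meanwhile, deleting the core ATPase should abolish secretion, so residual activity is unlikely to inflate the result.

I therefore expect her percentage to be a fair estimate of the adherence retained without type VII secretion, with no substantial bias in either direction. If the mutant binds at 40% of wild type, she can report that about 40% is secretion-independent under those assay conditions, attributing the loss to the system as a whole.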